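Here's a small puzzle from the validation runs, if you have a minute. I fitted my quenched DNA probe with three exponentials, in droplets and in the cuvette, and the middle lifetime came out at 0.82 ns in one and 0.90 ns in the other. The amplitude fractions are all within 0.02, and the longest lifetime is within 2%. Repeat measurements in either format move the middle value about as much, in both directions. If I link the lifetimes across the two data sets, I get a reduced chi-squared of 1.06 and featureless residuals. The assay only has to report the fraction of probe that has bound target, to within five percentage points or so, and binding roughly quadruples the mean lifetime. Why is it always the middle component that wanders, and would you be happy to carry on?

Yes, I'd carry on. The difference is no bigger than your repeat scatter, and a linked fit with a chi-squared of 1.06 and featureless residuals says that one set of lifetimes describes both formats.

The middle component wanders because it has a neighbour on each side to trade with. Exponentials look very alike, so a small change in the middle lifetime can be absorbed by adjustments to the other two and their amplitudes, leaving almost the same curve. The longest is pinned down by the tail, where it stands nearly alone, and the shortest by the early drop. The middle one never has a stretch to itself, and may also be standing in for a spread of conformations.

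Those trades barely move the mean lifetime, so they are negligible beside a fourfold change on binding. For the assay, fix the lifetimes at their linked values, record free and fully bound references in droplets, and fit each sample as a mixture of those two decays.

Just remember that bound probe is brighter, so photon fractions need a brightness correction to become molecular fractions. If you interpolate on mean lifetime instead, use the amplitude-weighted mean, and check it with a known half-bound sample, since statically quenched probe can bias the conversion.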